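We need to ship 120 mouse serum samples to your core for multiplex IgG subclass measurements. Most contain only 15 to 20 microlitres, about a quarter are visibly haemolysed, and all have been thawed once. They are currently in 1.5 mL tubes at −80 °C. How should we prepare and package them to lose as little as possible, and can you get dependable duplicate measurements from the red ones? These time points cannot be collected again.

Keep them frozen in their current tubes and ship on dry ice, since transferring costs both volume and another thaw. One previous thaw is fine for IgG, and 15 to 20 µL is normally ample for duplicates because subclass assays use highly diluted serum. Mild or moderate haemolysis is usually tolerated too, but dependable results from the reddest samples need confirming in the actual assay.

1. Before shipping, confirm the panel, minimum volume and delivery date. Specify the mouse strain, since C57BL/6 mice need IgG2c instead of IgG2a, and whether you want total or antigen-specific subclasses, as the latter may need more serum.
2. Working on dry ice, check caps and labels, and arrange the tubes in gridded freezer boxes with the lids secured. Don't dilute or pool anything.
3. Email a box map and manifest with IDs, groups, time points, approximate volumes, thaw history and haemolysis graded as none, pink or dark red.
4. Seal the boxes in leakproof bags with absorbent material, which also limits carbon dioxide exposure. Surround them with 5 to 10 kg of dry ice in a vented, insulated shipper labelled UN1845. Have your shipping office confirm the classification, particularly if the mice received infectious agents.
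5. Send them overnight on a Monday or Tuesday. Use two shipments with groups balanced between them, and release the second only once the first has arrived safely.
6. Request a single thaw on ice, a spin before opening, and both duplicates from one starting dilution, such as 3 µL into 297 µL. Ask for the remainder to be refrozen and returned.

Send a few expendable clear and haemolysed sera ahead, if you have any, to establish dilutions. Good duplicates alone won't exclude interference, so ask for dilution linearity and spike recovery, aiming for 80 to 120% recovery and duplicate CVs below 15 to 20%. If the red samples fail, try a higher dilution, then subclass ELISAs on the remainder.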